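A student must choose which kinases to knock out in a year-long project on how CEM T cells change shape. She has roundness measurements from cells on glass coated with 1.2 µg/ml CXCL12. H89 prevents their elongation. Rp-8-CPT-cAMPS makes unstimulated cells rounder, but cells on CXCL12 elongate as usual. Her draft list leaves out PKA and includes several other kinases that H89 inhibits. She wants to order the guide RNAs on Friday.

**1. Do her data justify leaving out PKA?**

They do not. H89 competes with ATP, but the Rp compound competes with cAMP, so it can work at rest and be overwhelmed during stimulation. Although its receptor couples to Gi, CXCL12 quickly raises cAMP in CEM cells, at least partly through calcium. She could spend a year on the wrong kinases.

**2. Which experiment should precede the order?**

She should keep the antagonist concentration fixed and reduce the coating three- to fourfold, to 0.3–0.4 µg/ml, checking that vehicle-treated cells still elongate clearly. At five minutes, she should compare each treatment with its own unstimulated control. If the antagonist now shrinks the change in roundness, competition is a plausible explanation for its earlier failure.

**3. What would settle the list?**

PKA belongs on it if the antagonist works on the lighter coating, a biosensor shows PKA activation before elongation, and the anchoring disruptor Ht31 also blocks elongation. Evidence for competition is indirect, so she should image PKA at the original dose too. Elongation despite suppressed PKA would favor her other candidates.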